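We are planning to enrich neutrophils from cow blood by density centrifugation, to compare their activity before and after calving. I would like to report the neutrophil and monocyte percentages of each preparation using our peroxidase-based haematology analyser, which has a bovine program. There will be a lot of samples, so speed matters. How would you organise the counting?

Dextran or Histopaque isolation weakens human neutrophils' peroxidase signal, making the ADVIA 120 count some as monocytes. Your system might do likewise. For a few cows, first check automated whole-blood differentials against smears and resolve any disagreement. Then check the isolated suspensions against Pappenheim-stained cytospins, counting several hundred cells each. If both comparisons agree closely enough and the neutrophil cloud has not moved, keep the automated differential for that protocol and sample age. If isolation brings excess monocytes and missing neutrophils beyond counting error, take totals from the analyser and percentages from slides.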